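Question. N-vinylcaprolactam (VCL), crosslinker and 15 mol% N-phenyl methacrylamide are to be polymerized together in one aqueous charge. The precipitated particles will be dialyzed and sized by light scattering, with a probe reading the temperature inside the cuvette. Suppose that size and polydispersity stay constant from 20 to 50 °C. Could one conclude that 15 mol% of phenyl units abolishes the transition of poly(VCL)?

Model answer. Failure to warm the sample is the obvious objection, but the probe would reveal it.

The real weakness is that feed stands in for composition, although the components react at unequal rates. An early reactant can form a product that never admits its slower partner, whose properties are then missing because it is missing itself.

The methacrylamide could do this to VCL. Its relatives with hydrophobic pyrazoles near the backbone give uniform, unresponsive, almost VCL-free particles at this feed, probably because the growing chains become too hydrophobic. Whether phenyl behaves likewise needs testing, but if so, the claim would describe a copolymer that was never made.

No such conclusion follows until exclusion of VCL is ruled out. Record proton NMR of weighed, dried particles in deuterated chloroform with an internal standard, quantify the comonomer, and look for poly(VCL) signals. Their absence would indicate exclusion. In that case, repeat with the comonomer added about three minutes after initiation, which should lessen enrichment, and measure composition again before interpreting any size curve.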